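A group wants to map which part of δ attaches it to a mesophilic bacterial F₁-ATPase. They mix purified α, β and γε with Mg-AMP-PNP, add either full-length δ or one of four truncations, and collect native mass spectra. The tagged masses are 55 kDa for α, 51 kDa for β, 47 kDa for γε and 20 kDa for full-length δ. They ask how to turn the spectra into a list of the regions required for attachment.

Each peak arises from a complex whose mass is the sum of its parts. Because α and β join γε in pairs, the cores weigh M(n) = 47 + 106n, or 153, 259 and 365 kDa. Since δ appears to bind only complete rings, full-length binding gives 365 + 20 = 385 kDa.

A binding signal therefore requires both a competent δ and n = 3. AMP-PNP can limit the observed series to n = 2 even when hydrolysis is unnecessary, as the last addition seems especially sensitive to the ligand. Simply scoring missing shifts could then make every deleted region look essential.

It follows that the core must be established first. Incubate α, β and γε (3:3:1, one hour, 4 °C, 2 mM MgCl₂) with 2 mM ATP, ADP, ATPγS or AMP-PNP, and without nucleotide. Measure gently at fixed settings with the additives retained, using ATP as the positive control. Experience varies among laboratories, so check which conditions actually yield 365 kDa. In one that does, confirm the 385 kDa complex, then score each truncation at 365 kDa plus its own mass.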